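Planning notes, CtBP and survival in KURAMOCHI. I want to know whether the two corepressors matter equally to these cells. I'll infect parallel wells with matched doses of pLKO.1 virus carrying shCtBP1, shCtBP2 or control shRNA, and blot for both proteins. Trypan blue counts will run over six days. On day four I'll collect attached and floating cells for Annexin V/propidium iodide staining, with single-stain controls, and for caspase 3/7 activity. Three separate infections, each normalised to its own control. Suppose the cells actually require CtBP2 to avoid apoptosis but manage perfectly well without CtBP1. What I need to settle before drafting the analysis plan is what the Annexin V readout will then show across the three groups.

Annexin V reports accessible phosphatidylserine, so it labels apoptotic cells and also any cells with broken membranes. Harsh detachment, viral stress or residual deaths from puromycin selection could therefore give a signal without any CtBP dependence. With matched infections and gentle harvesting, these should contribute a similar background in all groups, and would have to be severe to hide a real survival requirement. Collecting floating cells avoids losing the population you most need.

The paralogs are similar enough that shCtBP1 might also lower CtBP2 and mimic a shared requirement. That would take a close sequence match and substantial depletion, which is unlikely with a paralog-specific hairpin and would show on your blots. If neither protein mattered, all three groups should stay near the same background.

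Under your supposition, expect clearly more Annexin V-positive cells with shCtBP2, while shCtBP1 stays close to control, at a normalised value of about one. Use total Annexin V-positive cells as the main measure and report the PI-negative and PI-positive fractions separately, since some cells will have reached late apoptosis by day four. Caspase 3/7 activity per cell should rise, and viable counts should fall relative to control, only with shCtBP2.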